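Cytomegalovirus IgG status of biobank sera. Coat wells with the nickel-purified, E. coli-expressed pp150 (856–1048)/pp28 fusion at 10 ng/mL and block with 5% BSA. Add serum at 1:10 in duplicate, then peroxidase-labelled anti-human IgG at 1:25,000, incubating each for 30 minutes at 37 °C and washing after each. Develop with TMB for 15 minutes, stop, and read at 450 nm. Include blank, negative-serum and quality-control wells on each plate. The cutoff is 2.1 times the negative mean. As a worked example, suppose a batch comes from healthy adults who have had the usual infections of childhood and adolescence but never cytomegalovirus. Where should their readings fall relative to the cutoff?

Most of these donors will carry IgG against Epstein–Barr virus, varicella-zoster virus and human herpesviruses 6 and 7, and many against herpes simplex. To raise the readings, those antibodies would have to recognise epitopes on the fusion protein, which offers them little to bind. Among human herpesviruses, pp150 has counterparts only in types 6 and 7, and its C-terminal region is poorly conserved. The counterparts of pp28 also share little sequence with it. The more conserved proteins that can cause cross-reactions in whole-virus preparations, such as glycoprotein B and the major capsid protein, are absent from the well.

Adult negative-control sera also come from people with much the same infection history, so any slight background from those antibodies is already included in the cutoff. The batch should therefore cluster around the negative mean. For an illustrative negative mean of 0.10, the cutoff is 0.21 and typical samples would read near 0.10.

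These sera should fall below the cutoff, at roughly half its value, and be recorded as cytomegalovirus IgG negative.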